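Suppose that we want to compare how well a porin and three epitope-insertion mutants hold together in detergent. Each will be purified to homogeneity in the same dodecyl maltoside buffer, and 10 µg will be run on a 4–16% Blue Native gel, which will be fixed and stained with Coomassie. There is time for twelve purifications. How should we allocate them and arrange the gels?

Unequal expression is the familiar worry, but loading equal masses removes it.

The design does treat a missing band as a missing complex, and replication would merely repeat any bias in that reading. Detection that depends on a few sites can fail when they are covered, as in fixed brain, where astrocytes containing GFP can stain weakly for it, probably because fixation hides the antibody's targets. On native immunoblots, both antiserum and anti-tag antibody can overlook a mutant's full-size complex, so both probes and a functional test are needed.

Here, however, pure protein is stained directly. Coomassie needs no particular epitope, and shows large and small species alike, so the bands can be read as usual.

Make three independent purifications of each of the four proteins. Run one complete set per gel, always including wild type, and compare the share of each lane's stain in the full-size band, counting each purification as one replicate.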